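When you use Empore anion-exchange disks for passive sampling of acidic herbicides, you might expect a bare disk to sample faster and foul more than a covered one, yet stay intact for two weeks. However, bare disks can start losing structural integrity after roughly a week in river water, which makes handling and processing difficult, although the evidence for this is anecdotal. Their extracts can still give satisfactory measurements.

This can happen to 47 mm anion-SR disks in a laboratory tank of humic-rich river water at about pH 8, 16–18 °C and 0.5 m/s. The cause isn't known, and whether it extends to field deployments, other waters or other sorbents isn't established. Do not assume that slow water is safe.

By default, cover each disk with a 0.2 µm polyethersulphone (PES) membrane, which is a cheap precaution. The membrane causes no noticeable lag in uptake and retains almost none of these herbicides. Covered samplers are usable for deployments of about two weeks. Uptake gives you another reason to cover them: bare disks can approach equilibrium sooner and give more variable results, and both effects work against measuring a time-weighted average concentration.

Even with a membrane, uptake is normally treated as linear only until the disk is halfway to equilibrium. Under the conditions above, covered disks can reach that point in about six days for mecoprop, dichlorprop and fluroxypyr, while other acidic herbicides take longer. In practice, uptake of those three stays close to linear for about ten days. For time-weighted averages, plan around your fastest-equilibrating compound. Longer deployments remain useful for detecting which compounds are present.

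If you need the faster uptake of bare disks, check their durability first.

1. Condition enough disks from one lot to retrieve a few bare and a few covered disks on each of three dates.
2. Expose them side by side in your own water and flow.
3. Retrieve them on days 4, 7 and 14, then inspect, dry and elute them, noting any weakening.

If only the bare disks weaken, cover them or retrieve them earlier. The first thing to try with bare disks is presence-or-absence screening over roughly one to four days, although that window isn't established in the field. If both kinds weaken, covering isn't enough, so shorten the exposure and examine your conditioning procedure and disk lot. If neither weakens, bare disks remain a reasonable choice in your conditions, so set the deployment length by how long their uptake stays linear.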